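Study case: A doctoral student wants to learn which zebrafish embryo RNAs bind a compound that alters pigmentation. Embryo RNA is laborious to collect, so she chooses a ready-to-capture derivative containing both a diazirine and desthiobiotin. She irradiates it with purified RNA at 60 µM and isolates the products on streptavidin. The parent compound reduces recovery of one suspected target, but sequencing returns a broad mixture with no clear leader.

1. Why might a real target be invisible?

The tag or linker may bind many RNAs weakly. Crosslinking preserves those encounters, so background overwhelms the target despite successful competition.

2. What should she do with her scarce RNA?

She should crosslink a small alkyne probe, click desthiobiotin on afterwards, and sequence against a matched ligand-free probe. Cleaner capture justifies sacrificing around half the material.

3. How can she verify the improvement?

Evidence beyond one bacterial riboswitch is lacking, so she should compare both designs by RT-qPCR, seeking a higher ratio of target to unrelated recovery.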